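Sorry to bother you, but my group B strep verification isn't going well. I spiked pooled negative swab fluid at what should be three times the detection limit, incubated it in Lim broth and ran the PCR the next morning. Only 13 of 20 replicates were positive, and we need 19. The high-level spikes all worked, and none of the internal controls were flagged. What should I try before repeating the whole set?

My best bet is that some broths received no live GBS. Overnight enrichment usually makes even a few cells strongly positive, and 13 of 20 is what chance predicts at about one viable CFU per broth. The internal controls and high spikes make inhibition or general PCR failure unlikely.

If you still have the broths, subculture the seven negatives and a few positives onto blood agar, and look at the positive Cts. Then consider these causes in order:

1. The inoculum was too low. Strong positives alongside culture-negative failures point here. Check the CFU actually delivered to each broth, and whether the stated limit refers to the swab, its fluid or the enriched broth. For example, 10 µL of 100 CFU/mL delivers just one CFU. Use a fresh suspension, vortex each dilution, spike promptly and plate triplicate counts, because turbidity is only an estimate.
2. The GBS grew poorly. Late positive Cts with sparse GBS or heavy enterococcal growth suggest competition or something inhibitory in the pool. Give it a full 18 to 24 hours at 35 to 37 °C, since the next morning may mean only 15, and try a new pool.
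3. Cells were lost in sampling or lysis. Suspect this if PCR-negative broths yield plenty of GBS. Mix well, check the transfer volume and lysis step, and retest them.

Before the full repeat, run five replicates each in pooled fluid and clean transport medium with a counted spike, plus an unspiked control. Failures only in the pool implicate the matrix, while failures in both point to the dose, strain or broth. You need an average of at least five CFU per broth to pass 19 of 20 reliably, as even three fails about a quarter of the time.

If it still falls short, test 1, 3 and 10 times the limit and, for a commercial assay, ask how the claim was established. A limit defined in enriched broth should be verified by spiking negative broth after incubation. Keep the failed run in your verification record.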